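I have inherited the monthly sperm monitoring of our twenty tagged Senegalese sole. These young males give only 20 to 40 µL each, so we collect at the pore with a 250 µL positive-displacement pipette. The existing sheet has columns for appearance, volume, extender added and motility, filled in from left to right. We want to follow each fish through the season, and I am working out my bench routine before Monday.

I will have extender in the pipette tip before it touches the fish, and draw the milt directly into that. Following the sheet's order would leave each sample undiluted while I inspected and measured it. Stripped sole milt almost always contains urine, which seems to activate sperm prematurely through changes in osmolality and pH. A few minutes costs motility and storage life in a dry tip just as in a dry syringe, and my varying speed could pass for a seasonal change.

1. I will take up 80 µL of modified Leibovitz extender, four times the lowest likely yield, and write that down. The liquid must reach the opening, with piston travel left for collecting.
2. I will massage the testes gently several times, then press along the ducts towards the pore.
3. As each drop emerges, including the first and any watery ones, I will draw it in and mix gently.
4. Only then will I expel everything into a microtube and measure it by pipette. A total of 110 µL would mean 30 µL of milt.
5. I will bring the extender up to four times the milt volume, which here takes another 40 µL. If I have already exceeded that, I will record total volume divided by milt volume as the dilution factor.
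6. The tube will go over ice and then into the refrigerator at 4°C.
7. I will promptly activate 1 µL in about 20 µL of seawater and read motility at 30 seconds, in triplicate. Quality still declines within hours, so the wait must be similar every month.

Motility will decide whether a sample is usable, whatever it looks like. I will also mark the change of procedure on the sheet, so that nobody mistakes better handling for an improvement in the fish.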